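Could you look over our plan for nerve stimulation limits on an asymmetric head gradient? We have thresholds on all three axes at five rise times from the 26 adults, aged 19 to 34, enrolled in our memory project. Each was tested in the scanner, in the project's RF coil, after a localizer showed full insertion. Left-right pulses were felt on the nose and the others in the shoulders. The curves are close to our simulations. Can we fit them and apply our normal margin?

Yes, go ahead. Left-right thresholds can come out much too high when heads sit footward on an unimaged bench rest, or when volunteers are older than the eventual participants. You measured your own participants in the scanner at a confirmed full depth, so neither concern applies.

For each axis, fit sensation against rise time and amplitude by logistic regression, including anyone who felt nothing. Find the amplitude giving 50% probability at each rise time, then apply your normal margin below that median. You need no extra correction or repeat sessions.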